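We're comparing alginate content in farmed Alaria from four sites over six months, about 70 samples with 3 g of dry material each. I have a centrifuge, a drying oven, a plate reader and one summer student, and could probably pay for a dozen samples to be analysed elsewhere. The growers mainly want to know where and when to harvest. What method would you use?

I'd use a small-scale extraction and weigh the alginate. It's cheap, easy to teach and close to what a processor would recover.

Mill each sample and weigh duplicate 0.5 g portions into 50 mL tubes, drying another portion for moisture. Wash with 25 mL of 0.2 M HCl for two hours, spin and rinse. Extract in 40 mL of 2% sodium carbonate for three hours at 60 °C, spin, wash the residue and pool the liquids. Precipitate with two volumes of ethanol, wash in 70% then 96% ethanol to limit salt carryover, and dry to constant weight at 50 °C.

Have the student practise on one bulk sample until replicates agree within about 10% of the mean, then include it in every batch. Randomise sites and months across batches, and allow about six weeks.

Spend the outside budget on viscosity and M/G ratio for early, middle and late samples from each site, since quality affects price. A plate assay for uronic acids is the alternative if your precipitates are too small to weigh well, but it needs hot concentrated sulfuric acid and its response varies with alginate composition.

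Ask the growers for biomass per metre of line, dry matter and fouling notes too. Alginate per metre is the best harvest guide, because the highest percentage may not coincide with the biggest clean crop.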